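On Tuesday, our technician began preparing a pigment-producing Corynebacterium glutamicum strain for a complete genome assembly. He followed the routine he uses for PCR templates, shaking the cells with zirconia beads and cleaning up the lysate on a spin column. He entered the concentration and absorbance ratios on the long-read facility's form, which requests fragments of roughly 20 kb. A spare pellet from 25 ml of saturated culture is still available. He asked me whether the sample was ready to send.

I would hold the shipment, because neither measurement reveals fragment length. That routine suits PCR, but he should expect it to chop much of the chromosome into pieces below 10 kb. A long soak in detergent is a poor fallback, as these cells may stay closed.

The change that matters most is to treat the spare pellet with Zymolyase and detergents together. Though sold for digesting yeast glucan, which this organism does not make, the reagent has protease activity too.

He needs 0.3 mg of Zymolyase 100T (30 units) in 2 ml of a solution of 2% SDS, 2% Tween-80, 2% Triton X-100, 250 mM NaCl, 5 mM DTT, 2 mM EDTA and 1 mg/ml RNase A. The resuspended cells should spend 30 minutes at 50°C and another 3 hours at 37°C, becoming viscous. He can then purify by inverting with phenol:chloroform:isoamyl alcohol and precipitating with isopropanol.

Little is known about how consistently this works across strains. I would run both preparations on a low-percentage gel and approve only material near the requested size.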